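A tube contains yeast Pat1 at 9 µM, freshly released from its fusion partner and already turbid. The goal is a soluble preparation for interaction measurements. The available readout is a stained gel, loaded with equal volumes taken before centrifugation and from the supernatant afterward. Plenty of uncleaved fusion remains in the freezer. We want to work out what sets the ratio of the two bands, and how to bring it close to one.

Let C be the total concentration and S the concentration that can remain dissolved. In a simple equilibrium picture, the excess forms droplets and sediments. The soluble fraction is therefore

f = supernatant band / unspun band ≈ min(1, S/C).

Pat1 condenses below 1 µM, so at 9 µM we expect roughly a tenth or less to remain. Threefold dilution still loses most of it. We must instead raise S above C. Salt and glycerol fail to dissolve Pat1 condensates, whereas arginine succeeds, perhaps by competing for contacts that ionic screening spares.

The equation omits aging. Day-old condensates need more arginine than hour-old ones, and fibrillar material may never return, so treatment should come early.

Since imaging evidence cannot predict yield, we measure f directly. Within an hour of condensation, bring aliquots to 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal C. Inspect, spin and select the lowest concentration with f near one. Removing arginine lowers S again, so retain it downstream. Finally, check activity, because f says nothing about folding.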